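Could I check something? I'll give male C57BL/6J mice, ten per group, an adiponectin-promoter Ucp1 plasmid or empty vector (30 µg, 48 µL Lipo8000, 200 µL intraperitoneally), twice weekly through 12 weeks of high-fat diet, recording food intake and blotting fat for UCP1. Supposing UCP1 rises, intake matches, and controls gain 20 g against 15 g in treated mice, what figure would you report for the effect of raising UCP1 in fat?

From the mouse's side, each dose means brief handling and then hours with lipid-DNA complexes in the abdomen, where macrophages take them up and provoke some inflammation. Repeated 24 times, that could slow weight gain. However, your controls receive the same lipid and DNA dose on the same schedule, and their 20 g gain is a healthy response to this diet. The Ucp1 plasmid would have to be much more sickening than the empty vector, which is unlikely with matched intake.

Some complexes will also drain away and reach the liver and spleen, so I considered whether UCP1 made there could be responsible. A plasmid entering a hepatocyte finds little of the adipocyte transcriptional machinery that the adiponectin promoter needs. Trace expression is possible, but it would have to account for a good share of the missing weight. As a rough estimate, 5 g of adipose tissue represents 40 kcal, or 0.5 kcal a day, about 4% of intake. Weak leakage in a minority of liver cells is unlikely to supply that, and a liver lane on your blot would check it cheaply.

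An adipocyte that takes up the plasmid, by contrast, can transcribe it, import UCP1 into its mitochondria and supply the fatty acids that activate it. Expression will fluctuate between injections, but redosing every three or four days should sustain a protein that turns over in days. Body weight integrates the whole period, so the result does not depend on catching a peak.

I would report 5 g less weight gain over 12 weeks, a 25% reduction relative to empty vector (15 g versus 20 g), with no detected difference in food intake, and give the confidence interval from your individual mice. It is reasonable to attribute that to raising UCP1 in fat under this regimen. Increased energy expenditure is the likely explanation, although you will not have measured it directly.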